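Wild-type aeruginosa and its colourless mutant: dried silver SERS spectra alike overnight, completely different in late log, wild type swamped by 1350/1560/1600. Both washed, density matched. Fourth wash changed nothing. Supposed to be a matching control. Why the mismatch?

It's most likely pyocyanin, which fits those bands and scatters strongly enough on silver to swamp everything else. Drying appears to release what the cells held at harvest, so extra washes won't help. Late log cells can be rich in it, while overnight cells may hold little even in blue-green broth. Your mutant is probably fine.

- Run filtered supernatants from both strains and ages with silver, alongside mutant cells spiked with about 1 µM pyocyanin. If the spike reproduces the wild type, that's strong confirmation.
- Test the filtered last wash and the supernatant from undried cells mixed with colloid. Bands appearing only with dried cells support release on drying.
- Try a tenth of the laser power on a fresh spot. If the bands are broad and grow during exposure, suspect burning instead.

For a matching control, harvest both earlier, around OD600 0.3, after two dilutions to clear carryover, or use your overnight cultures. Timing varies with strain and medium, so confirm the match on three separate days. If late log is essential, compare pigment-free regions cautiously.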